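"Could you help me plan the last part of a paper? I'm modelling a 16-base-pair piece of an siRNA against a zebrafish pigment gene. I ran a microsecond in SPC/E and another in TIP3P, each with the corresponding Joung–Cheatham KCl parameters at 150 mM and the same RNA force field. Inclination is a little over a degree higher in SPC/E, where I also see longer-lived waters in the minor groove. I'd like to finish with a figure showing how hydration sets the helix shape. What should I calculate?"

Going straight to that figure could give water the credit for something done mostly by potassium. Your K⁺ has a radius parameter of 1.59 Å and a well depth of 0.43 kcal/mol in SPC/E, against 1.71 Å and 0.19 kcal/mol in TIP3P. The former binds more in the major groove and at phosphates, plausibly compacting the helix by screening backbone repulsion. Having 150 mM in both boxes does not make binding equal, and correlating water lifetimes with shape will not separate the explanations.

Here is what I would do.

1. Complete the grid by running SPC/E with the TIP3P ions and TIP3P with the SPC/E ions. These two controls matter most, although you should not use them as production models.
2. Give all four systems the same box size and ion numbers. Extra salt alone can add about a degree of inclination.
3. Run replicates of about a microsecond and average inclination over your central twelve pairs. Noise of a few tenths of a degree is plausible, but measure your own. Skip end-to-end distance, which is sensitive to fraying.
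4. Calculate d₁ as inclination with SPC/E ions minus inclination with TIP3P ions, both in SPC/E water. Calculate d₂ the same way in TIP3P water. The ion effect is (d₁ + d₂)/2, and the water effect is your matched-setup gap minus this. If d₁ and d₂ differ beyond noise, report a water–ion interaction.
5. Plot the distribution of distances from each K⁺ to its closest RNA atom. Count the shells using its minima, near 3.5 and 6.3 Å, and note where the contact ions sit.

Make your figure show inclination beside bound potassium for all four systems. I expect both to follow the ion set, with some contribution left for water. That expectation rests on little evidence, so write "likely" until your controls finish. None of this establishes which setup is more realistic.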